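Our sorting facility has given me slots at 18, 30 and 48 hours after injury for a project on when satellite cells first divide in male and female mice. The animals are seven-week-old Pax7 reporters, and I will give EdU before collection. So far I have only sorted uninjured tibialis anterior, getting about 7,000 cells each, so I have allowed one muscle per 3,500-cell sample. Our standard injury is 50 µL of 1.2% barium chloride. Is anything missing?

Your budget assumes that the stem cells largely survive barium chloride, but many die. With 50 µL you should expect severe depletion by the first slot, plus a later first division, so your timing would partly reflect the dose. Standard protocols can overlook this because proliferation recovers by around day four.

1. Switch to 10 µL of the 1.2% solution for every injured muscle. This will do more for your result than any adjustment at the sorter.

2. With the mouse anaesthetised and analgesia given, deliver it from a microsyringe through a 30-gauge needle. Follow the long axis, inject for about ten seconds while retreating, and pause before coming out. This technique is simply conventional.

3. Rehearse at 18 and 48 hours with uninjured comparators of both sexes. Calculate the fraction remaining as injured yield divided by uninjured yield, per muscle. Losing around half is normal at 10 µL.

4. Redo the animal numbers. Yields scatter widely, so start from 1,800 cells per muscle. Dividing 3,500 by that and rounding up gives two muscles per sample.

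5. Count Pax7-positive cells in tissue sections to verify the loss independently of digestion. Revisit your injections if survival falls well below one-third.

6. Look at proximal, middle and distal sections for undamaged areas. Their dormant cells will lower your labelled fraction. Adjust the needle track before you raise the volume.

7. Give total counts with every percentage, because you are timing survivors. EdU marks DNA synthesis, and Ki67 marks cycling, so neither alone demonstrates a finished division. As a rough check, Ki67 should label about a fifth of cells in this window.

Support for this particular volume is modest, and the delay caused by larger injections is not known in hours. You cannot subtract it afterwards, so use the rehearsal to check that your slots are suitable.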